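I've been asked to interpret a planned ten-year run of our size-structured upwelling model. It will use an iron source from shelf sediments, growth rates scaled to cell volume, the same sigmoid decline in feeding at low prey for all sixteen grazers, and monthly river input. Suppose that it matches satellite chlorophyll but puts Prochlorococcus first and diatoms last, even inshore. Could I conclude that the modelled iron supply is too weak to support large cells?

That inference reads the winner as a sign of the resource supply. But losses also pick winners, and here one rule of escape covers the whole size range. Give every competitor equal safety when scarce, and the most efficient forager may hold enough biomass to keep the others hungry.

The sigmoid is that rule, and Prochlorococcus is my efficient forager. Its grazers probably ease off too soon. So I could get this ranking with perfectly adequate iron, and then inflate the sediment source to repair something that wasn't broken. The satellite match wouldn't warn me, since quite different communities can add up to the same chlorophyll.

I couldn't blame iron yet, then. A refuge shared by all grazers can by itself leave diatoms scarcest in coastal upwelling, and I need to try size-dependent thresholds first. I'll give each grazer T = a·V^0.27 mmol C/m³, with V in µm³, and calculate feeding from the preference-weighted prey in excess of T. With a = 0.012, thresholds run from about 0.04 at 10² µm³ to about 3 at 10⁹ µm³. The scaling still awaits experimental confirmation, but if diatoms recover with iron untouched, I'll know that this supply can support them in the model. I'll request runs at a = 0.012 and 0.025 beside the original, and compare each group's biomass with cruise data from the coast outward.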